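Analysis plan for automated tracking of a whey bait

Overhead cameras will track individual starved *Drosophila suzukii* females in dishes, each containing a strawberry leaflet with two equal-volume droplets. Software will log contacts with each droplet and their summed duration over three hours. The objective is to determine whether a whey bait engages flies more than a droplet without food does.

Three pairings, with about eight dishes each, will be analyzed separately using within-dish differences: whey versus 12% agar, whey versus topped-up water, and agar versus topped-up water. One blank alone could mislead, because females on leaves contact agar at least five times as often as water, for over ten times as long, and foods sometimes fail to separate from it. Whether either blank is more truthful remains open. If the blanks behave similarly, water will be the reference. If they support different conclusions about whey, both will be reported.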